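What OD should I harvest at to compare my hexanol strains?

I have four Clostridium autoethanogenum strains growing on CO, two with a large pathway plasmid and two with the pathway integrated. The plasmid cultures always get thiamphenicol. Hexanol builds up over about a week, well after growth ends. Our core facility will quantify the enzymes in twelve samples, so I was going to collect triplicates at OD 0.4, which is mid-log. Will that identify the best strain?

Best answer: Spend those twelve samples on early stationary phase. Strains that look alike during growth can separate later, while your hexanol is still being made, and thiamphenicol does not guarantee that plasmid expression lasts.

Run pilot growth curves in your actual vessels. Then harvest each strain as its density levels off, before it drops, keeping gas available and matching pH and antibiotic exposure where possible. One late harvest cannot distinguish fading from consistently weak expression. Support for this timing is limited, so check your ranking against final titers and let them settle any disagreement.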